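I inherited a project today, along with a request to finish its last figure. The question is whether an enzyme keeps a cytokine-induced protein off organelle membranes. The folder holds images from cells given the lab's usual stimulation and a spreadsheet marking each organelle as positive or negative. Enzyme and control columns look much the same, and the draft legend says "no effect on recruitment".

First I need to bring the cytokine down to where recruitment only just becomes reliable. At full stimulation there may be so much target that a working enzyme barely dents it. I'll run threefold dilutions on control cells, plus a zero, and be prepared to go several hundredfold below our usual dose. Support for this kind of masking is limited, so my own curve has to set the range.

Then I'll compare enzyme, dead mutant and vector at that bottom dose, partway up the curve, and at the usual dose, blotting to check that target levels match.

The spreadsheet needs replacing too. An organelle that lost three quarters of its protein could still earn a tick, however often I repeated the count. I'll outline about 30 per condition from the marker channel, hold exposure constant without clipping, and subtract background. Each repeat gives me one reduction per dose: 1 − (enzyme mean / control mean).

If a drop needs catalysis and shrinks as cytokine rises, masking fits. For now, my legend will say that the positive fraction was unchanged at one dose and loading is unresolved.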